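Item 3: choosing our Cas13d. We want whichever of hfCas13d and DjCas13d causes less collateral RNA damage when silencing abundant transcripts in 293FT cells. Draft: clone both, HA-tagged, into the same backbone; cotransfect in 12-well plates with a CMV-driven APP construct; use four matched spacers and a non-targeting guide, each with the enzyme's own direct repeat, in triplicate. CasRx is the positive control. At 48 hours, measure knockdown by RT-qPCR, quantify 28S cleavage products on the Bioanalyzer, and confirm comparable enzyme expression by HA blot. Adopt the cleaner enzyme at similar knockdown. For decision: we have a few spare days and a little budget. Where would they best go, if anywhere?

CMV-driven APP should supply plenty of target, and cotransfection puts it largely in the cells that receive enzyme, so inadequate activation is not a major worry. Cognate direct repeats, four matched spacers and comparison at similar knockdown also protect you from choosing an enzyme that looks clean merely because it works poorly.

Once activated, though, the enzyme can cut any accessible RNA nearby, including messenger RNAs, small RNAs and its own transcript. Only a portion of those cuts land in 28S, and only those leaving stable, discrete fragments become Bioanalyzer peaks. Cleaved mRNA is rapidly degraded and contributes almost nothing to a trace dominated by ribosomal RNA. Your qPCR could miss that loss as well, because the reference transcript may fall along with everything else.

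This matters because hfCas13d is a CasRx derivative, whereas DjCas13d is a different orthologue whose substrate preferences need not match. It could spare the exposed sites in 28S while still damaging mRNA. Alternatively, both candidates could leave 28S nearly intact, particularly after dilution with RNA from untransfected cells, and give you a false tie. CasRx would show that the assay detects CasRx damage, without establishing that it ranks the other two fairly. The HA blot might hint at self-depletion, but it is too coarse to settle the choice, and more replicates would retain the same blind spot.

I would spend the spare days adding a direct readout of bystander mRNA damage. Include a small, fixed amount of an untargeted fluorescent reporter plasmid in the planned transfections, and at 48 hours run an aliquot from each well through a flow cytometer before extracting the rest. Express fluorescence relative to the same enzyme's non-targeting wells, without dividing by a second reporter that would also be attacked.

If reporter loss and 28S cleavage agree at similar knockdown, adopt the enzyme they favour. If 28S is uninformative, let the reporter decide. If they conflict, favour the enzyme that preserves reporter output, since that reflects both mRNA survival and working ribosomes, and if both enzymes are clean on both measures, take the stronger silencer.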